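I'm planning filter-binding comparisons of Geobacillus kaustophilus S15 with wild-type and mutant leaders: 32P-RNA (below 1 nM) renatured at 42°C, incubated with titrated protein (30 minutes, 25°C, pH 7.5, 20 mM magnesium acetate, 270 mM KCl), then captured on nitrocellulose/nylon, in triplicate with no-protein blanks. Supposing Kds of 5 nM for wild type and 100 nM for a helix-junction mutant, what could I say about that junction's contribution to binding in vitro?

Nitrocellulose retains protein and any RNA bound to it, while the nylon beneath catches free RNA, giving the fraction bound at each protein concentration. With RNA below 1 nM, little protein is depleted even at a Kd of 5 nM, so the midpoint of each blank-corrected curve is a good estimate of Kd. The ratio of the two Kds then gives the difference in binding free energy, and any error in the active concentration of a shared protein stock cancels.

Geobacillus grows at around 55 to 60°C, so it is natural to ask whether 25°C distorts the comparison. Absolute affinities may well differ at growth temperature, but both RNAs are measured under the same conditions, and your claim concerns binding in vitro. Temperature would undermine it if the cold left the protein or RNA unable to bind properly. Thermophile proteins generally remain folded at room temperature, the RNAs are renatured and assayed in ample magnesium, and a 5 nM wild-type Kd itself indicates a competent complex. The assay temperature therefore does not change the interpretation.

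The mutant binds 20-fold more weakly, giving ΔΔG = RT ln(100/5), or about 1.8 kcal/mol (7.4 kJ/mol) at 298 K. The corresponding standard binding free energies are about −11.3 kcal/mol for wild type and −9.5 kcal/mol for the mutant. A shift of that size is well beyond the roughly twofold scatter usual in filter binding.

You could say that the intact junction is an important determinant of high-affinity S15 binding, whether through direct contacts or by shaping the site, and that this mutation costs about 1.8 kcal/mol under your conditions while leaving substantial binding intact.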